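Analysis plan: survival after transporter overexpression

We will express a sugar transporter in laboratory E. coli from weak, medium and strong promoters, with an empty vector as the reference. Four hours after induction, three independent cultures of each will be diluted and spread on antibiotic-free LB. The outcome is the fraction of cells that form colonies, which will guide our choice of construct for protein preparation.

The counting day will be determined before constructs are compared. In E. coli that overproduce fatty acids, some strains have been described as forming new colonies for about five days, whereas a related strain finishes in two. An overnight reading understates viability in such strains. Transporter expression may cause no similar delay, so we will test for one on the first plates.

Colonies will be marked after one night at 37°C. All plates, including the reference and an uninoculated contamination control, will then be held at room temperature in sleeves that limit drying. They will be read again on days two and five.

If all four strains gain almost no colonies, overnight readings will be accepted for these conditions. If any strain gains more, incubation will continue until counts level off, and only final values will be analyzed. Time to appearance will be recorded separately and will not be treated as evidence of cell death.

The culturable fraction will be colony-forming units per mL divided by flow cytometry events per mL from the same sample. We will select the construct using fractions calculated at the verified endpoint.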